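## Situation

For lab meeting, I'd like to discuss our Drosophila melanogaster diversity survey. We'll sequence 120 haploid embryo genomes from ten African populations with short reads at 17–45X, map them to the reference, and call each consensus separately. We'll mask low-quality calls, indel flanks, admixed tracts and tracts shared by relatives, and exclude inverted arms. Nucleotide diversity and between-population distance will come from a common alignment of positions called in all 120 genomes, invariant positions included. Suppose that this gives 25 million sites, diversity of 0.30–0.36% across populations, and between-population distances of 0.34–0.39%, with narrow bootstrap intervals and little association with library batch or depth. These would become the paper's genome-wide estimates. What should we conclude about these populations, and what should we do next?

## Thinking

Taken at face value, these numbers say the populations are similarly diverse and only modestly differentiated, since distances between them barely exceed diversity within them. But the level bothers me. From general knowledge of this species, African populations usually have diversity around 0.6–0.8%, roughly twice yours. What could halve it?

Missed heterozygotes can't, because the embryos are haploid. Relatives and cosmopolitan admixture could lower diversity, but you've masked both. Poor coverage should leave a relationship with depth, and you see little. Excluding inverted arms could remove some variation, though hardly half in every population.

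Now consider requiring a call in all 120 genomes. A common alignment works well with a few sequences whose gaps are unrelated to their variability. Here, short reads map worst where a genome differs most from the reference, and indel flanks fall disproportionately in weakly constrained, polymorphic sequence. One failure in one genome removes that position for everybody. Repeat that 120 times and the survivors should be enriched for coding and other conserved sequence. The long masked tracts accumulate too, potentially skewing which chromosome regions remain. You have kept 25 million sites, only about a fifth of the euchromatic genome, so there is ample room for this selection.

Would your checks catch it? Every genome is scored on the same surviving sites, so all would share the bias regardless of batch or depth. The bootstrap only resamples those survivors, and including invariant positions doesn't make them representative.

So I think these are probably substantial underestimates, although the cause remains to be demonstrated. Modest differentiation may well hold, but I wouldn't publish these values as genome-wide or infer population sizes from them.

Keep the individual masks and recompute both statistics from the existing consensuses, using every position called in each pair of genomes, with that pair's own denominator. Then plot diversity against the number of genomes required to have a call. If it falls as the requirement approaches 120, the common alignment is responsible, and the pairwise estimates should go in the paper.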